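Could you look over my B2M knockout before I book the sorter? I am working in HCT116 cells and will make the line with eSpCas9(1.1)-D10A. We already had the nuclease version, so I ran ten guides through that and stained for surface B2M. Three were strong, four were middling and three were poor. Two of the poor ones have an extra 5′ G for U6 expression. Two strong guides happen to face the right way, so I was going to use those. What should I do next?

A guide's nuclease activity does not reliably predict how it will perform in a nickase pair. Your two strong guides may work, but a poor one with a strong partner could beat them. I would proceed as follows.

1. Put all ten back on the list, including the extended ones, and identify every PAM-out pair on opposite strands within about 100 bp.
2. Transfect those pairs with eSpCas9(1.1)-D10A on three separate occasions. Add non-targeting and single-guide controls, equalizing total DNA. Expect little knockout from single nicks, whatever the guide's quality.
3. Record transfection around day 3 and B2M loss around day 10. Calculate (B2M-negative fraction − background) / transfected fraction for each well.
4. Rank the pairs, treating differences within replicate scatter as ties. Eliminate a guide only when every pair containing it is clearly beaten.
5. Repeat the leaders, sequence across both nicks, and settle ties by predicted off-targets.

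Check whether each extra G matches the genome. The limited evidence for rescuing extended guides concerns a fully matched spacer, so only your own pairs can show whether a mismatched G is tolerated.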